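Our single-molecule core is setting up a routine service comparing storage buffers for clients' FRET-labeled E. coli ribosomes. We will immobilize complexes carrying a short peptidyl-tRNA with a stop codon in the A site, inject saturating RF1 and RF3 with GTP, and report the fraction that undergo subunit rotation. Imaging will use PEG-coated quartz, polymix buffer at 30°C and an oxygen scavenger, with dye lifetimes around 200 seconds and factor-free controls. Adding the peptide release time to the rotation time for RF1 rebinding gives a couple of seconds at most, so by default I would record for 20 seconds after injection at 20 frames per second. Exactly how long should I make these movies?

We need the movie to outlast nearly all the waiting times without losing many dyes. After injection, RF1 binds and releases the peptide, leaving a deacylated P-site tRNA that allows RF3 with GTP to drive rotation. If we pessimistically treat your two seconds as the mean of an exponential wait, 20 seconds covers ten time constants and leaves fewer than one active complex in ten thousand still waiting. Even a sample slowed threefold by storage would reach about 96% completion, and a second of mixing delay would barely change that.

Next we ask whether a ribosome could react without being counted. The peptide leaves, but with the usual mRNA tether the labeled subunits stay on the surface, and we have added no RRF or EF-G to split them. With 200-second lifetimes, each dye has about a 1% chance of bleaching in the first two seconds and 10% over the whole movie, so most losses come after the event. RF1 rebinding could cut a rotated interval short relative to our 50-millisecond frames. However, the tRNA stays deacylated and the factors and GTP remain in the chamber, so we expect repeated rotations and several chances to see one.

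We could also count ribosomes that never released a peptide on the slide. A poor storage buffer may let the peptidyl-tRNA hydrolyze beforehand, and those complexes can rotate spontaneously. That would show up in the factor-free controls you already have, and a longer movie would do nothing to separate it from true termination. Factor loss to the walls is unlikely to slow things appreciably with PEG passivation and saturating concentrations.

None of these effects gives us an appreciable risk of stopping too early. Record for 20 seconds after injection at 20 frames per second, or 400 frames, as you planned.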